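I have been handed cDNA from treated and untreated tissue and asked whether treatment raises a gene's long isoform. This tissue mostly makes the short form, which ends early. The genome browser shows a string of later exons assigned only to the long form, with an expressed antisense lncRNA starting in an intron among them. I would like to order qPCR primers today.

That lncRNA's promoter decides where I can put them. It may fire both ways, as in mouse cardiac Trdn, making a sense RNA that splices an unannotated first exon onto the remaining host exons. Distal junction primers would count that RNA as long isoform. I have no evidence either way for this gene, so I will treat those exons as shared until I can inspect stranded RNA-seq for a new start. My forward primer goes upstream of the promoter, in the host's direction, and the product must cross a splice junction the short form lacks.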